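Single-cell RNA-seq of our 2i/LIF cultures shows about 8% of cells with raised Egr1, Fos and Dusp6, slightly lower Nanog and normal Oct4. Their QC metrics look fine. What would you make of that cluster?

Those look like pluripotent cells with active ERK signalling. All three genes are ERK targets, and lower Nanog with intact Oct4 fits an early, reversible response. Since 2i doesn't guarantee that ERK stays off, the question is when it happened.

- Rebound during harvest is my first bet if your dissociation reagents lacked inhibitor. ERK recovers within minutes of washout, so keep 1 µM PD0325901 in every solution and chill the cells promptly.
- Escape in culture is next, especially if you harvested long after feeding or the colonies were large. In mouse ES cells, CHIR99021 can bring phospho-ERK back from about 8 hours after feeding despite the PD0325901. This varies between labs, so blot yours at 4, 12 and 24 hours. Raised Spry4, Etv4 and Etv5 would support sustained signalling. Use fresh inhibitor, feed daily, plate more thinly and harvest about 4 hours after a feed.
- Dissociation stress induces Fos and Egr1 without spoiling QC, though it explains Dusp6 less well. Look for Jun, Atf3 and Hspa1a, and shorten the digestion if they're up.

To separate these, run qPCR on wells lysed directly, dissociated as usual, and dissociated with inhibitor. Also fix undisturbed wells just before and a few hours after feeding, and stain for EGR1 and NANOG, since a bulk measurement could miss 8% of cells. EGR1-positive cells in those wells mean the state exists in culture.

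Meanwhile, keep the cluster labelled in your analysis, and check that your conclusions hold without it.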